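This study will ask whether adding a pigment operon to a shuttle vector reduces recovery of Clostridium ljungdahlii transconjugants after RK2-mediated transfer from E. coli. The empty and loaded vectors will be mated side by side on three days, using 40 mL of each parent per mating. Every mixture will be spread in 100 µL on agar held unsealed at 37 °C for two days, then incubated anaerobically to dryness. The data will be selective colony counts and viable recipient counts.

We will compare the vectors directly. Moisture can depress and scatter these counts when matings stay wet on fresh agar, in large volumes or inside bags. Here, both vectors are mated to dryness in a small volume on thoroughly dried plates, so no extra moisture control is needed. For each mating, we will divide transconjugants by viable recipients, correcting both for dilution. We will then calculate the loaded-to-empty ratio for each day and report all three ratios with their geometric mean. A consistent reduction will be attributed to the insert.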